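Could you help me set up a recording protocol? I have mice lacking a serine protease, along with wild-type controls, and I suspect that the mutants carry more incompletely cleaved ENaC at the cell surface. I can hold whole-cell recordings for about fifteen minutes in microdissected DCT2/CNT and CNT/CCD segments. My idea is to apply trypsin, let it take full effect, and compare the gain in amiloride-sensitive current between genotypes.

Build the experiment around a fixed early reading and time-matched controls. At 20 µg/ml trypsin, current usually tops out within 3–5 minutes and then drops, probably through channel degradation, so waiting for a full effect loses signal. CNT/CCD current also runs up on its own, and the longer you wait for a weak responder, the more of that rise you credit to trypsin.

1. Put 2 µg/ml soybean trypsin inhibitor in all trypsin-free bath solutions to prevent premature activation by contamination.
2. Wash out and reapply 4 µM amiloride every two minutes throughout, confirming that washout is complete.
3. In each cycle, take ΔI as the difference between the current just before reapplication and the blocked current.
4. Collect two baseline cycles. The second, at −1 minute, is your reference.
5. At zero, introduce 20 µg/ml trypsin in both the amiloride and washout solutions. Read at +3 minutes in every cell, and continue cycling past 5 minutes.
6. Run the same schedule with a mock exchange in separate cells for all four combinations of segment and genotype.
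7. Calculate R = ΔI(+3)/ΔI(−1), and subtract the matching mock group's mean R from each treated cell's R.

Overlay the treated and mock time courses. Cleavage should produce a quick rise that stands apart from the slow drift. Compare genotypes within each segment, and show absolute currents too, because small baselines give noisy ratios. Wild-type cells may respond little or not at all even when the assay works.

The timings come from a single laboratory and have not been tested against plateau readings. Locate the peak in a few pilot recordings and, if necessary, move the reading for all groups before starting. Describe your result as trypsin-activatable current, since it does not tell you what fraction of channels was incompletely cleaved.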